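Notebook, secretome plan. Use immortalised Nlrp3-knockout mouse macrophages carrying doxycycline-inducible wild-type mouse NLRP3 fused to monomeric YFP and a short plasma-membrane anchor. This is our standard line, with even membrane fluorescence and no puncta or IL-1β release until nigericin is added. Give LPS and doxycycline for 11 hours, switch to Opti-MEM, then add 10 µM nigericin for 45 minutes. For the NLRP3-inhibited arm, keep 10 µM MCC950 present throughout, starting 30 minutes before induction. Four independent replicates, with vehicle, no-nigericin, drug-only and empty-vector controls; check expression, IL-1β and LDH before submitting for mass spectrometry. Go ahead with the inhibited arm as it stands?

The inhibited arm depends on MCC950 working on this particular fusion, so the anchor is the first thing to think about. The drug binds the NACHT domain and holds NLRP3 in its inactive conformation. If crowding at the plasma membrane forced the protein open, or clustered its pyrin domains regardless of conformation, inhibition could be weak. But I would then expect puncta or IL-1β release after priming and induction alone, and this line shows neither. It still waits for nigericin, the NACHT sequence is wild type, and monomeric YFP should add little self-association. I have no reason to think the drug-sensitive step has been bypassed.

Next is the long exposure. MCC950 will be there for about twelve hours, including while the protein is being made. It isn't expected to block LPS priming or doxycycline induction, and 10 µM is far above what wild-type mouse NLRP3 normally requires, leaving room for some loss overnight. Any shift in fusion abundance will show in the expression check, while off-target effects on secretion should appear in the drug-only samples.

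The medium change could matter because binding is reversible, and drug-free Opti-MEM would let inhibition fade just as the stimulus arrives. However, keeping MCC950 present throughout already covers that switch and the 45 minutes of nigericin, so there is no gap.

Finally, nigericin will still exchange potassium for protons and disturb acidic compartments in inhibited cells, so their secretome may not return completely to baseline. That is part of what I want this arm to separate from NLRP3-dependent release. The empty-vector and no-nigericin controls let me interpret the remainder, and IL-1β and LDH will reveal any breakthrough pyroptosis before I spend instrument time.

I'm confident enough to run the inhibited arm as written, with all four replicates. I expect MCC950 to bring IL-1β and LDH release close to the empty-vector levels.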